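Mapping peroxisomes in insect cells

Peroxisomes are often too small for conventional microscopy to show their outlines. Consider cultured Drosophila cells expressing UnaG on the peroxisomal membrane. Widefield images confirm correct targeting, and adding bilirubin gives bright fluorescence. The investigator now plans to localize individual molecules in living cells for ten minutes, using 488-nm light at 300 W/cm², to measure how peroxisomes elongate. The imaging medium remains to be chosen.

Remove oxygen, even though the cells are alive and UnaG blinks through photo-oxidation. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin to strongly buffered, phenol-red-free medium containing 2% w/v glucose. Blinking continues, but molecules switch off roughly five times more slowly and yield more photons. In aerated medium, many are undetectably dim, and prolonged illumination can halt cellular movement. The mixture protects mammalian Cos7 cells against this light, but insect cells need their own validation. Compare movement and viability in illuminated and unilluminated cells for several hours.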